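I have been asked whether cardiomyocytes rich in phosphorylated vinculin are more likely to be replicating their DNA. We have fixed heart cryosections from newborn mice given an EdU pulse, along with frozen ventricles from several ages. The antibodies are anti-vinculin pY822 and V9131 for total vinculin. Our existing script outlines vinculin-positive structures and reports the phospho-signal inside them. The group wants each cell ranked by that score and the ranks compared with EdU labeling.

The EdU comparison depends on the score, and this script would score the wrong part of the cell. In developing mouse heart, pY822 lies mainly in cytoplasmic puncta that V9131 does not label. Its outlines would capture adhesions and discard most of the real signal. Switching to V4505 would not help, since it misses the same pool. A conformational change may hide their epitopes, although that is unproven.

First, I will replace the vinculin mask. I will stain for alpha-actinin to identify cardiomyocytes and N-cadherin to locate junctions, then outline whole cells without consulting either vinculin channel.

Second, I will collect high-magnification confocal planes that include cell interiors, keeping the settings constant. I will save separate channels, a merge, and insets reaching from cytoplasm to border.

Third, I need evidence of specificity that does not involve overlap. The puncta should vanish in newborn Y822F heart, where the site cannot be phosphorylated. If we cannot obtain that tissue, I will use phosphatase treatment and a second phospho-antibody, and describe these as weaker checks.

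Fourth, I will set thresholds from the negative controls and score each cell as its mean pY822 intensity minus background, over its whole area. Dividing mean junctional intensity by mean cytoplasmic intensity will tell me where the signal sits. I will not divide by V9131 pixel by pixel, because signals from different pools cannot give a fraction phosphorylated.

Fifth, I will stain reference ages alongside. I expect strong signal around embryonic day 13.5, plenty at birth, and little by postnatal day 14. On denaturing blots of the frozen ventricles, the phospho-band divided by the total band should also fall with age.

Only then will I rank cells and compare EdU labeling within each animal. Otherwise I could end up relating DNA replication to whatever signal happened to fall on adhesions.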